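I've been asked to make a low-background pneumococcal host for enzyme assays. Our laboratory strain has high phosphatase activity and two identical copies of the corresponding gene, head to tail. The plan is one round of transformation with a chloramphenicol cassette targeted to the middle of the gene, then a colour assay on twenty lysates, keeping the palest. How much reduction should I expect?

Picking the best of a batch assumes that the batch contains every kind of product. Where one reaction has alternative targets, the survivors may nearly all be of one kind, and ranking them then ranks noise.

Equal contributions would give me roughly half the activity. But if one copy makes most of the enzyme and I recover only insertions in its neighbour, I'll get almost no reduction, and might abandon the right gene.

Knockouts of identical tandem copies can be recovered very unevenly, with the dominant copy absent. That rests on one locus and is unexplained, so here it's a suspicion. Before promising a figure, I'll map twelve independent clones with flank-anchored and junction-anchored PCRs, checking that the duplication is retained. If all are hit in one copy and activity stays high, I'll stop screening and try targeting the other through its unique neighbouring sequence.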